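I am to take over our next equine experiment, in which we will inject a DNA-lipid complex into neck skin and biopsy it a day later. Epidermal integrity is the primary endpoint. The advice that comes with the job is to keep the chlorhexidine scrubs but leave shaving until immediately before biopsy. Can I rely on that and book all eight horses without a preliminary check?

No, I can't. The problem behind the advice is real: horse skin that is shaved and scrubbed gets microscopic ulcers with no injection at all, and they turn up at saline sites shaved days before sampling. But late shaving is only the first remedy to try. The razor may be responsible, or the scrub may cause fresh injury, in which case moving the shave might gain me nothing.

So I need uninjected biopsies from two or three horses, taken on our real schedule. I'll compare untouched skin, shaving alone, clipping with scrubbing, and shaving with scrubbing, the last with both early and late shaves. Someone else will code the H&E slides. If ulcers follow the scrub, I'll test milder antisepsis the same way.

Whichever preparation I choose, every study horse gets a contralateral saline site and an uninjected patch, handled identically down to the lidocaine. I'll blame the complex only for ulcers in excess of those controls, and I won't call a tie between ulcerated sites evidence of safety. I'm booking the pilot first.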